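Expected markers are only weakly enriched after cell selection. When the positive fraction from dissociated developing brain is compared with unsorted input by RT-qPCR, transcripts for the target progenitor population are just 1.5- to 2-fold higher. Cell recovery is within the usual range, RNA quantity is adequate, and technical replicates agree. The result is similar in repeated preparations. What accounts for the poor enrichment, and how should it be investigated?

The likeliest explanation is that the positive fraction is not very different from the input, either because the target cells were already common or because other cells are being collected with them. Enrichment cannot exceed final purity divided by starting frequency, so going from 45% to 90% gives only twofold. Normal recovery and agreeing replicates do not establish purity.

The quickest test is to stain the input, positive and negative fractions for the selection antigen and an independent progenitor marker, with a viability dye if using flow cytometry. Run RT-qPCR on all three as well, including markers of unwanted lineages such as Dcx and Tubb3 for neurons and Aif1 for microglia. The results should separate four possibilities:

1. The target is already abundant. This is common for broad progenitor markers in developing brain. The positive fraction will be highly pure and the negative fraction depleted of target transcripts. The selection then needs no fixing, and you should report purity and the comparison of positive with negative.

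2. Unwanted cells are carried through. Low antigen purity points to clumps, dead cells or nonspecific binding. Add DNase, strain at 30 to 40 µm, aim for viability above 85%, block Fc receptors and titrate the antibody. For magnetic selection, reduce the load and use a second column.

3. The antigen is a poor guide to identity. High antigen purity with persistent off-target transcripts suggests that several lineages carry it at this age. Dissect more narrowly or deplete those cells first. In embryonic rat cortex, however, an A2B5 fraction can be mostly neurons even after PSA-NCAM depletion. There, if cultured cells are acceptable, a week in serum-free FGF2 medium on fibronectin/laminin with two passages removes the neurons, which adhere and survive poorly. Confirm by βIII-tubulin staining. If antigen staining is weak even in the input, try a gentler digestion, since proteases can strip epitopes.

4. The RT-qPCR understates the enrichment. Suspect this if staining shows a much larger gain than the transcripts do. Use several lineage-restricted markers, two or three stable reference genes and no-RT controls, and take the input after dissociation so handling is matched.

If antigen purity stays low after cleanup, switch to fluorescence sorting with two markers and gates for live single cells.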